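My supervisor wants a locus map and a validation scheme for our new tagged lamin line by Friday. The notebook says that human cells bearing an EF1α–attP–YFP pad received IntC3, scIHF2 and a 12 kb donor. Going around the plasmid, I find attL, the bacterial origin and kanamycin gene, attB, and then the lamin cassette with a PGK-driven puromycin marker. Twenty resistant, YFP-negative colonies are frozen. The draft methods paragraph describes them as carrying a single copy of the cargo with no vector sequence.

I cannot support “no vector sequence” yet. That assumes the donor's sites recombine with each other before insertion, whereas IntC3 more likely joins the pad directly to attL and keeps everything. Friday's map will show the donor opened there: EF1α, attP, backbone, unused attB, cargo, attL, YFP. I will label it provisional, since support for this preference comes from one locus in one cell line.

The decisive PCR runs from EF1α into the backbone. I also need cargo end to YFP, but a backbone-free insertion would give that same band. To cover the alternatives, I will run EF1α to cargo start in parallel, which detects either a backbone-free insert or whole-plasmid attB entry. A short backbone-to-YFP product identifies the latter. Puromycin resistance and YFP loss fit all three maps.

After subcloning, I need both junction sequences, internal PCRs for order, and a Southern fragment reaching the flank for copy number. If we really need the vector gone, I must arrange flanking loxP or FRT sites, excise it separately, and verify the loss.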